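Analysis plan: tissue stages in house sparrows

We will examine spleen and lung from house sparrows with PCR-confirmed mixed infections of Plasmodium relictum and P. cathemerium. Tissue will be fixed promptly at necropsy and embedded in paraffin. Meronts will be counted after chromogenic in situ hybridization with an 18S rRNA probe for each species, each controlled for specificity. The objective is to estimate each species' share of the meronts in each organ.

A meront enters a species count only when it carries the probe's target and stains well enough to be seen. Any that escape both probes vanish from a denominator made by adding the counts, and specificity controls do not test for this loss. In post-mortem blackbird tissue, probes for P. matutinum and P. vaughani can together label fewer meronts than a genus probe. Whether that extends to our probes or to promptly fixed sparrow tissue is unsettled, so we will check every specimen.

**Staining.** Four consecutive 1–2 µm sections will receive genus, relictum, cathemerium and genus probes, in that order and in a single run. Starting conditions will be 1 ng probe per 100 µl, overnight at 40 °C.

**Counting.** Several regions will be matched across the series. A will denote the relictum count, B the cathemerium count and G the mean of the two genus counts.

**Estimation.** The comparison of A + B with G will govern the analysis. Close agreement with abundant meronts will permit A/(A + B). A sum above G will prompt review of cross-hybridization and genus staining. Specimens with few meronts will be recorded as inconclusive.

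Where the sum is consistently below G, beyond the variation between genus sections, we will report an unassigned fraction of 1 − (A + B)/G. The relictum share will span A/G to 1 − B/G, and the cathemerium share B/G to 1 − A/G.

**Interpretation.** These limits assume specific species probes and detection of essentially all meronts by the genus probe. They are a reasoned first choice whose performance in tissue remains to be established. A deficit will not be attributed to weak staining, a divergent rRNA variant or an undetected lineage, since the counts cannot separate these. In specimens with a deficit, we will declare predominance only for a species whose lower limit clearly exceeds 50%.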